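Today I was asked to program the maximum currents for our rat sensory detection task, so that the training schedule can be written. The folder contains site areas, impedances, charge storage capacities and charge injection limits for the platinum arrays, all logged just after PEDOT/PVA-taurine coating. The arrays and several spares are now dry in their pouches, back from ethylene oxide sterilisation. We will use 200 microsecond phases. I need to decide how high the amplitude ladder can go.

Most people would convert the logged limits straight into currents. Mine predate drying and sterilisation, though, so they are probably too generous, even if storage capacity still matches. Too little is known to guess a discount.

I will fully rehydrate sterilised spares in saline and apply balanced biphasic pulses with 200 microsecond phases. The current that brings the final cathodic voltage, less access voltage, to −0.6 V against Ag/AgCl becomes my bench ceiling for that site size. My ladder will stay below it and remain provisional until I check polarisation in the animals.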